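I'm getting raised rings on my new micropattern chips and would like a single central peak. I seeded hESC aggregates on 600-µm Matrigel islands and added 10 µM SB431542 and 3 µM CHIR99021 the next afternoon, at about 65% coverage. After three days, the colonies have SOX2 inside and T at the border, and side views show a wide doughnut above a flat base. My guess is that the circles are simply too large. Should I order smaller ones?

Yes, order 350-µm islands. When the markers look right and the shape looks wrong, one thing to rule out is induction after the islands have filled, which mostly produces colony-wide domes. You started at about 65% coverage, within the window between half covered and full, so that does not apply.

Diameter explains your result. Islands of 500–700 µm give doughnuts, while those of 200–350 µm give central protrusions. Radial fate patterning occurs at both sizes, which is why your stain looks normal.

On the smaller pattern, seed aggregates and induce at the coverage you used before. Keep both drug concentrations, change the medium daily, and take confocal side views on day three to confirm a single raised center. If you want organoids, lift those colonies gently without enzymes and grow them singly in low-attachment wells with 20 ng/mL bFGF for six days.

Any live doughnuts are still usable, too. They yield polarized organoids, although with a larger ventral share, so keep them as a separate group.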